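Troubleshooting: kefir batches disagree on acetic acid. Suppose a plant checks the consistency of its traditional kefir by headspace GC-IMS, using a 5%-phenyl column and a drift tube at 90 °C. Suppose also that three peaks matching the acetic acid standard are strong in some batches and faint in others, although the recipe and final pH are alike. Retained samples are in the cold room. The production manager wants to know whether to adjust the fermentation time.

Confirm what the peaks are before changing production. On one setup, ethyl acetate closely matches two acetic acid peaks and diacetyl falls on a third, so agreement in retention and drift time can give the wrong name. Traditional kefir can contain both. On that setup the acid can also escape detection at hundreds of mg/L, probably because the instrument is too insensitive to it. Experience differs between labs, and some 5%-phenyl systems separate the compounds or detect the acid, so test yours as follows.

1. Measure acetic acid in the retained samples with an independent assay. This establishes whether the batches really differ in acid, though it does not identify the headspace peaks.

2. Record individual standards of acetic acid, ethyl acetate and diacetyl under the plant's method, and overlay them on the batch profiles.

3. Take a batch with strong peaks and find similar batches containing as much assayed acid or more. If the peaks are absent there, give tentative new names only to those that match your ethyl acetate or diacetyl.

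4. Split one sample and add acetic acid to half, starting with enough to double its assayed level. Bring both halves to the same pH and run them. Any peak that fails to increase is not measuring the acid. An increase does not rule out a shared peak, so read it alongside the standards.

5. If diacetyl coincides with the acid, raise the drift tube to about 120 °C, provided it is rated for that. Heating shifts diacetyl to shorter drift times, away from the acid. Ethanol in traditional kefir can still interfere. Record all three standards again to verify the separation on your instrument.

6. If either aroma compound still overlaps, or heating cannot address the overlap, try a polar column first and check it with the same standards.

Resume routine matching when the standards are resolved and the acid responds in your kefir. In the interim, leave the three peaks unassigned and base the fermentation decision on the assay.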